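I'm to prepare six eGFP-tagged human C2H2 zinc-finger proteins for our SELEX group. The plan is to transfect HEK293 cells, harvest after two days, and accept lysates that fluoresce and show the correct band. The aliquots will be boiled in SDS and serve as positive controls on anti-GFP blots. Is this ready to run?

Accepting a preparation on its looks gives me pause, since early signs flatter whenever further steps remain. Fly larvae short of moulting hormone can manage one moult on extra cholesterol, probably through residual enzyme activity, and still stall afterwards. Likewise, bright, full-length zinc fingers from lysate often give no SELEX motif, which is why selections should start with wheat germ protein.

But that trap needs a later function that can fail. These aliquots will be denatured and will never meet DNA. Their whole job is to give a band, so my acceptance test measures the final outcome itself. The plan is ready. I'll transfect, harvest, check the blot and freeze the aliquots.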